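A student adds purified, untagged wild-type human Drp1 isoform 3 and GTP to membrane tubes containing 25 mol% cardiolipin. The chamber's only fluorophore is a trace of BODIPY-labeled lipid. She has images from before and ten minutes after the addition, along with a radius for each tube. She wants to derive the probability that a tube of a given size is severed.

Each tube either survives or breaks. If N similar tubes each break with probability p, the expected number cut is Np. Observing n cut tubes therefore gives the estimate p = n/N.

Such counts mislead when used to validate fluorescent Drp1 mixed with unlabeled protein, which can do all the cutting. Here only the lipid carries dye, so there is no protein probe to validate. She should simply calculate n/N within each radius bin. Results differ among labs, so she should check her values across independent preparations.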